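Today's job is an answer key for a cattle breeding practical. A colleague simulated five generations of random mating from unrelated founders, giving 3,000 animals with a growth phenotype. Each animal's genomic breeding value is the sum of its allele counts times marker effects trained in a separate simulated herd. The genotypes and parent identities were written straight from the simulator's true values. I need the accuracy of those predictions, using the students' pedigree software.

Does the genomic value need a freely estimated residual? It does when genotyping, imputation or parentage errors create variation that the pedigree cannot follow. Here the genotypes and parents are the true ones, so that source of variation is absent and the marker sum is fully heritable.

I will run the ordinary bivariate REML, fixing the genomic value's residual variance at a tiny positive number and omitting the residual covariance. Growth keeps its own residual. The key will give the genetic correlation as the accuracy, with its standard error.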